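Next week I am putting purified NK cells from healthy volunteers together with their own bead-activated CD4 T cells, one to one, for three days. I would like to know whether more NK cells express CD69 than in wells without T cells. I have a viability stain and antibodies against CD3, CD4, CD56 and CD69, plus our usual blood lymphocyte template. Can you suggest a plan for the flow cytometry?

NK cells grown with activated T cells can become CD3-positive and CD4-dim. A template that excludes those markers drops real NK cells, probably the ones that made contact, and may understate your response.

Before mixing, stain the purified NK cells with 5 µM CFSE for 10–15 minutes at room temperature, then quench and wash. In both conditions, score CD69 among live CFSE-positive singlets, confirming CD56 and keeping CD3-positive and CD4-dim cells. The effect on CD69 is inferred, so compare this result with your template's for each volunteer.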